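Can a calculation pass its own quality check and still mislead? Chemists classify rings in excited hydrocarbons by computed magnetic shielding. One popular method makes small fused rings in triplet states look more antiaromatic than a fuller treatment does, even with good spin diagnostics. The cause is unknown, and the discrepancy shows only when one steps outside the original calculation.

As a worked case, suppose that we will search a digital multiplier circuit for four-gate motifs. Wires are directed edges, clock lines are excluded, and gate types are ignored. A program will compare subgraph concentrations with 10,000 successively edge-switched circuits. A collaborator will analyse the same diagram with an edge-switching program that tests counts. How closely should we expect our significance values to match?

Each analysis measures its precision from the inside, leaving its own path and definitions untested. A smooth null histogram resembles the good spin diagnostic, since a chain confined to similar circuits can still produce one. Confinement tends to exaggerate significance, so both analysts might confidently claim different design principles. How often this affects electronic circuits is unknown.

Close agreement therefore cannot be assumed. Switched networks can be so correlated that 10,000 give very different significance even with the same program. Each analyst should first run four or more seeds, compare means, standard deviations and verdicts, and increase switching if these differ. Even well-sampled counts and concentrations can conflict, because randomization alters the total number of connected subgraphs. Agree on the primary statistic beforehand, have both analysts compute both, and compare like with like.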